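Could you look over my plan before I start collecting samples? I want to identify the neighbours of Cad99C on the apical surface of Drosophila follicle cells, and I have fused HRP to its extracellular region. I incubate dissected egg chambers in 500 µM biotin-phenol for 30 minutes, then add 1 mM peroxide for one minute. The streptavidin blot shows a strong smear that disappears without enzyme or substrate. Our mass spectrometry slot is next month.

First, lower the substrate until imaged biotin coincides with Cad99C. Try 500, 50, 40, 20 and 10 µM with unchanged timing and peroxide, co-stain bait and biotin, and image the entire epithelial depth. Choose a concentration giving overlapping peaks and reproducible signal.

Your current recipe can label mainly the basement membrane, micrometres away, probably because surplus radicals saturate nearby targets and diffuse onward. That labelling also needs enzyme and substrate, so your controls cannot exclude it. Titrate again if you switch to whole ovaries for bulk collection or study another compartment.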